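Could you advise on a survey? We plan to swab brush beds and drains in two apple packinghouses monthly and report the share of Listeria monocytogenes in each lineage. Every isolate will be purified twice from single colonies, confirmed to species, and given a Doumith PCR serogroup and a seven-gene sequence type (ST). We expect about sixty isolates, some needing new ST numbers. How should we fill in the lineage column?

Mixed cultures are the usual worry with drain swabs, but your two rounds of purification should deal with them.

My concern is that your handiest guide to lineage, the serogroup, rests on a few markers, and you will be meeting unfamiliar genotypes. A marker that seemed exclusive among the populations first examined often turns up in others, which then swell the count. Immunologists meet this after marrow transplants: mice supposedly lacking innate lymphoid cells retain immature lung cells that carry the usual markers and get credited to the donor.

Your equivalent is reading serogroup IIb as lineage I. Some lineage III strains carry ORF2819, the IIb marker, and lineage III can be common in packinghouses. You could therefore report too much lineage I and too little III, however often you repeated the PCR.

Assign lineage from the sequences. Established STs keep their known lineage, and an ST sharing six alleles with a member of an established clonal complex normally takes that complex's lineage. For the rest, build a neighbor-joining tree with references from all four lineages, preferably using core-genome allele differences, or otherwise the seven genes concatenated and aligned. Accept clear clustering even when it contradicts the PCR, and sequence the genome if a seven-gene tree gives weak support.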